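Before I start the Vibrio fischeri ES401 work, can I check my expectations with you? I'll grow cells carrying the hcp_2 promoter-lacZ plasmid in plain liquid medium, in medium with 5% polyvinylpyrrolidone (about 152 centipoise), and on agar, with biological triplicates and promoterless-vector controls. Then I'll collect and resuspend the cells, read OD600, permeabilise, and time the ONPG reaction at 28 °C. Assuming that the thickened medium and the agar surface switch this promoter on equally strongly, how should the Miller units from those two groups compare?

They should come out about the same, within ordinary replicate scatter, with both well above the promoterless controls and above plain liquid if the promoter is quiet there.

Miller units divide the yellow product by reaction time, sample volume and OD600, so harvesting more cells from one condition doesn't raise its value. The thing I'd pause over is polymer following the cells into the assay and slowing the reaction or shifting the readings. But you're collecting and resuspending them first. If roughly 20 µL stays with a pellet taken up in 1 mL, that leaves about 0.1% polyvinylpyrrolidone, before further dilution into assay buffer. That is nearly as thin as water, so the enzyme works under effectively the same conditions in both groups.

Cells will pellet slowly at 152 centipoise, so dilute that culture or spin it longer. Losing some doesn't bias the units, because you read OD600 on the suspension you actually assay. Resuspend both evenly, subtract each condition's vector background, and I'd expect a ratio near one.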